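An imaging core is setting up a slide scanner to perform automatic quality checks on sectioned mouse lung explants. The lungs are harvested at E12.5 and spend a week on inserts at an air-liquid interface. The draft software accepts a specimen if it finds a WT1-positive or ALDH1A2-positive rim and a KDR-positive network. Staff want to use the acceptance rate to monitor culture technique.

**What would this rule get wrong?**

It could reject healthy explants, because all three markers can lose their embryonic patterns during culture, including on the air-facing side.

**What should the software use instead?**

It should try EMCN, ACTA2 or TAGLN, and POSTN. Unless controls validate a rim marker, it should report mesothelium as not assessable, without penalty.

**How should staff check the replacement?**

Since evidence is limited, they should stain independent week-old controls beside uncultured E14.5 lung, keep reproducible markers, and revise any rule that rejects blinded controls.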